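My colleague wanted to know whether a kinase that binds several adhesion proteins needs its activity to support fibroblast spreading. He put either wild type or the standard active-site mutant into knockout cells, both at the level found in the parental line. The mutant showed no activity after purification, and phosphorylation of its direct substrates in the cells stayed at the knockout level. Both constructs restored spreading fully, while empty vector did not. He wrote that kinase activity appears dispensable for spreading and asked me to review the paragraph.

His reading is sound, and the paragraph can go ahead.

A comparison with a single catalytic-dead mutant causes trouble when that mutant fails to rescue. The substitution may have changed the protein's conformation or its hold on a partner as well as stopping catalysis, so the failure has more than one explanation, even with matched expression. In that situation I would ask for the enzyme to be disabled by independent routes, such as changing one activator-contact residue in another domain.

Here the mutant restored spreading, so there is no failure to explain. Whatever else the substitution may have done, it left intact everything the protein needs for this job.

What matters for a rescuing mutant is whether it is really inactive, and he has already examined that both in the tube and in the cells he scored. The knockout background also leaves no endogenous enzyme to supply the activity. I told him that he needs no further constructs and should keep the conclusion as written, applying it to spreading in these fibroblasts.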